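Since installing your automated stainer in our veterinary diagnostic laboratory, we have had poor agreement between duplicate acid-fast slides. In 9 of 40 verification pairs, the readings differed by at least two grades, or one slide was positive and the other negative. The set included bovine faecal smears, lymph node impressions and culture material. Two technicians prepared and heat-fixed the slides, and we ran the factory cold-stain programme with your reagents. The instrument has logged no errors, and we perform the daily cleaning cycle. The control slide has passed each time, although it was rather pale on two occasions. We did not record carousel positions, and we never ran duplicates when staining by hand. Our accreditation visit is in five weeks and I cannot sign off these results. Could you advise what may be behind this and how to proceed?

The likeliest cause is variation between the duplicate smears, although the two pale controls suggest staining may also be marginal. Mycobacteria clump, especially in faeces, successive impressions carry different amounts of tissue, and heat-fixed broth smears wash off easily. Without manual duplicates, you cannot yet tell how much disagreement comes from the instrument.

First, have the nine pairs reread blind by two readers, and sort them by specimen type, technician and run. Disagreement on the same slide indicates reading differences, while unequal or missing material indicates preparation or fixation. Restain the weaker slides by hot Ziehl-Neelsen. If bacilli appear, understaining is likely.

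If smears from albumin-containing broth such as MGIT are washing off, follow heat fixation with UV-C, which makes the albumin hold cells on the glass. Allow about 10 minutes in a crosslinker at 3.5 mW/cm², or at least four hours under a cabinet's germicidal lamp. UV can weaken acid-fastness, so check against unexposed duplicates. Faecal smears and impressions would need separate validation.

Next, prepare about 20 slides from one well-homogenised, low to moderate positive, using one technician, a fixed volume and area, and identical fixation. Stain half by hand and half on the instrument over three runs, recording positions, then read them coded.

Similar scatter with both methods points to preparation or reading, so standardise both, including the number of fields. Consistently weaker instrument slides call for fresh reagents and longer carbol fuchsin contact or shorter decolourisation, as cold staining is less forgiving. Weakness confined to certain positions or runs suggests uneven delivery, so check the nozzles, lines and priming, and send us the results to arrange a service visit.

Aim to finish this within two weeks, then repeat the verification with fixed settings, manual duplicates, a weak positive control and predefined acceptance criteria. Keep reporting by your manual method meanwhile. If agreement remains inadequate, retain that method for the visit and present the documented investigation.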